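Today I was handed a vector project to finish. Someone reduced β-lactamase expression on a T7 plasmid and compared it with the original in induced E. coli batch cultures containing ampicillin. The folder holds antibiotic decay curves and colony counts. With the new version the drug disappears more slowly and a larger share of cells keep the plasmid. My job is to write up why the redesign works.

My first impulse is to join the findings: less enzyme, more drug, fewer plasmid-free cells. But every flask contained ampicillin, so nothing here tests that chain. The cells also make less marker protein. I am tempted to call that saving trivial beside T7 expression, yet retention can improve just as much with the drug absent. I cannot dismiss it.

So I need both plasmids in antibiotic-free medium, alongside both in ampicillin. I will split each into induced and uninduced flasks, which will show whether production is what drives loss.

I will sample at induction, every few hours, and the following day. An overnight sample alone could find both cultures mostly plasmid-free and miss a real delay.

Retention will be colonies on ampicillin agar over colonies on plain agar. I must check the plates first, since 100 µg/mL could kill cells carrying the weaker marker. I will try 20 µg/mL and confirm that the bare host dies while carriers plate fully.

The deciding quantity is new retention minus original retention, calculated once with drug and once without. If it shrinks without drug, selection earns some credit. If it stays about the same, longer selection is not my answer.

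I also want the measured time above the host's minimum inhibitory concentration, laid against the induction schedule. A half-life could mislead me either way. If inhibition ends before or soon after induction, most production is unselected anyway.

Until then, my draft will list drug stability separately and propose burden as the leading hypothesis. Even a gain that survives the control will only let me say "independent of selection, probably through lower burden." I will not promise faster growth, more protein, or the same benefit for an aggregating product. Nor will I extend the conclusion to stable or replenished antibiotics, where selection may still govern retention.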